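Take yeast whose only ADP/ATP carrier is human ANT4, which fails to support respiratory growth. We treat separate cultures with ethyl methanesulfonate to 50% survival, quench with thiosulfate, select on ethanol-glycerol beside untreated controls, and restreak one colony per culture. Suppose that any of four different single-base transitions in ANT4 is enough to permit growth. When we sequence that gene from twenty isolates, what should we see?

If this screen misled you despite clean controls, the likeliest blind spot would be where the mutation lies. Untreated plates and restreaking establish induced, heritable growth, but a host suppressor would pass both checks. If simply disabling a host gene rescued growth, that larger target could outnumber your four sites. However, the cells still need nucleotide exchange, ANT4 is their only ADP/ATP carrier, and nothing here points to such an easy alternative. Moving each recovered allele into the unmutagenised parent would confirm causation.

The controls also cannot reveal mutational bias. EMS overwhelmingly makes G:C to A:T transitions, so any of your four requiring the reverse change would be rare or absent. Among accessible sites, sequence context and growth differences should mostly just skew the counts.

You should see the same few mutations recurring, with most or all isolates carrying one of the four, typically read as C to T or G to A. If all four are equally accessible, expect roughly five of each, with considerable scatter and about a 99% chance of recovering the full set. Second mutations within this roughly 1 kb gene should be uncommon. Because you took one colony per culture, the repeats represent independent events and suggest that the screen is approaching saturation.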